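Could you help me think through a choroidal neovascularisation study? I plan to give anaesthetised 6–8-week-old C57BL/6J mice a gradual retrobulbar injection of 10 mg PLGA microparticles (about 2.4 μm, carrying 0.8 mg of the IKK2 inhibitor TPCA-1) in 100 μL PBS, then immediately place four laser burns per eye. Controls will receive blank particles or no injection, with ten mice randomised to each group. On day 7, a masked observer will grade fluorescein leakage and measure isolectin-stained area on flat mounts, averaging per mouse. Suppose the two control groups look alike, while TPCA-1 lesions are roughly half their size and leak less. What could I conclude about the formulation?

If this study gave a misleading answer despite matching controls, the fault would have to be something that the comparison of blank and uninjected eyes cannot reveal. The injection is the first suspect, since 100 μL is several times the volume of a mouse eye and could cause proptosis, compress the choroid or disturb laser focusing. However, it is delivered gradually outside the globe, where fluid can disperse, and the blank group receives the same load. Injury sufficient to halve the lesions should therefore separate the two control groups. Their agreement argues against that explanation, although it does not establish normal vision.

A less visible fault would be weaker initial burns only in the drug group. That would require loaded particles to change ocular clarity or rupture of Bruch's membrane within minutes, while blanks did not. With the particles outside the optical path and most of the drug still encapsulated, this is unlikely. Recording the bubble at each burn provides the usual check.

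The controls also cannot show how the drug reaches its target. The dose is roughly 40 mg/kg for a 20 g mouse, so some systemic contribution is plausible, depending on release rate. That would matter to a claim of purely local action, but the benefit would still be caused by the formulation.

The supported conclusion is that one retrobulbar dose of TPCA-1-loaded PLGA, given at the time of injury, roughly halves laser-induced neovascular lesion area and reduces leakage at day 7. The effect is attributable to the incorporated drug, with no evident contribution from the carrier or injection. This is preventive efficacy consistent with IKK2 inhibition. Regression of established lesions, retinal safety and any advantage over free drug remain separate questions.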